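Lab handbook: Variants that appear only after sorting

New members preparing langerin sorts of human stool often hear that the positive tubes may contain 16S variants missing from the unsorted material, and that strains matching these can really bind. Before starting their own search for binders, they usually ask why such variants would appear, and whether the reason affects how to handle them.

The effect is real, but its cause is unsettled. Selection may raise rare binding cells, resident or contaminating, above the detection limit. Alternatively, stray cells or DNA may enter every sort, with matching strains binding by coincidence. Follow these steps in either case.

1. List variants that recur across donors, and leave them unscored. An enrichment ratio needs a measured input value.
2. Sequence equal numbers of positive and negative events from one stained tube. Favor variants concentrated among the positives, because with similar levels recurrence tells you nothing about binding.
3. Stain, sort and sequence a blank without stool. A variant found there points to an outside source, though it may still match a binder.
4. Test every matching species in pure culture, since a binder and a non-binder can share a variant. Stain with 25 µg/mL langerin in 2 mM CaCl₂, and require separate blocking by 20 µg/mL mannan and 10 mM EGTA to establish specificity.
5. Because the assay describes the cultured strain, and not its presence in the sort or donor, record strain and variant as two findings.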